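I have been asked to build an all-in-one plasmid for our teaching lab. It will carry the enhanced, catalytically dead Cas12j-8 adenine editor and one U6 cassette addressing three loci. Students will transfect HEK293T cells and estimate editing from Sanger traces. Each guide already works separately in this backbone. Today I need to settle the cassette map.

My instinct is to add tRNAs, since purified Cas12j cannot process arrays without RuvC. But in these cells the dead editor can use a plain array about as well as single guides, apparently even without a trailing ribozyme. Sharing a backbone gives me no reason to add either.

I'll draw U6, three repeat-spacer units and a terminator. Evidence for this layout is limited, so before class I'll compare it with our existing plasmids, separately and pooled, at equal total DNA. I'll consider processing elements only if it trails the pool.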